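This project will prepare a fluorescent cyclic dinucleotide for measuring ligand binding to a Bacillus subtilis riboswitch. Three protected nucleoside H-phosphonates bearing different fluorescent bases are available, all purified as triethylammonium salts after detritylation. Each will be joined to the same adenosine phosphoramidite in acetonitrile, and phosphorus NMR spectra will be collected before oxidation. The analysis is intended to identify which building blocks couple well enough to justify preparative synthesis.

Coupling will be judged only in fully dissolved samples. Otherwise, a salt with low acetonitrile solubility could be rejected as unreactive, and an activator screen would leave the cause untouched.

All acid-tolerant candidates will therefore receive dichloroacetic acid and pyridine, although none needs detritylation. Each will be stirred for 10 minutes in dichloromethane (12 mL per mmol) with water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL per mmol). Pyridine (18 equivalents) will follow, then evaporation and three co-evaporations with dry acetonitrile. Residues will remain unwashed and unpurified to retain pyridinium dichloroacetate, the likely activator.

Dissolution at 0.4 M in anhydrous acetonitrile will be recorded before amidite (1.3 equivalents) is introduced. After 10 minutes at 0.1 M and room temperature, without further activator, spectra will be assessed for phosphite triester near 140 ppm and retained H-phosphonate near 0–6 ppm. Stalled mixtures containing solid will be classed as unresolved solubility problems.

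Because the treatment's generality is uncertain, any salt freely soluble at 0.1 M will also be tested untreated, on a small scale, with a conventional activator.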